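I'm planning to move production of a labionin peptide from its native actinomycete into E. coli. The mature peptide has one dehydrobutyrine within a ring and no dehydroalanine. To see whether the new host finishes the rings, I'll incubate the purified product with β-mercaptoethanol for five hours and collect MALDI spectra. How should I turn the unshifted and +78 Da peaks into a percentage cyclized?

Don't calculate it from those peaks. In at least one scaffold, dehydrobutyrine inside a labionin ring adds β-mercaptoethanol under mild conditions that leave its linear counterpart untouched. Your finished product might react too, so check its structure directly.

Treat a fresh aliquot with iodoacetamide, which adds 57.02 Da to free cysteine. Then use hydrolysis, derivatization and LC-MS to distinguish labionin from lanthionine plus dehydroalanine, which weighs the same. Accept the new host if its product has no free cysteine and the right ring type, however large the +78 Da peak.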